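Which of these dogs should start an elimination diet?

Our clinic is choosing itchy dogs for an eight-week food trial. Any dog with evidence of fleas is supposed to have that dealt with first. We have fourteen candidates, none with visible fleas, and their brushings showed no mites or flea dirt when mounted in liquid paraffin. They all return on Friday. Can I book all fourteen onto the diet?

Best answer: Not yet. Microscopy can miss nearly half of dogs with detectable flea dirt, mainly those carrying traces, so you could be changing the food of dogs with fleas.

Brush them again on Friday and halve the dry debris, leaving out hair and bloody crusts. Put half on white blotting paper with three drops of water. Let it dry for ten minutes, tap off the debris and look for reddish halos. Examine the rest in paraffin. One halo or one characteristic particle sends that dog to flea control first.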